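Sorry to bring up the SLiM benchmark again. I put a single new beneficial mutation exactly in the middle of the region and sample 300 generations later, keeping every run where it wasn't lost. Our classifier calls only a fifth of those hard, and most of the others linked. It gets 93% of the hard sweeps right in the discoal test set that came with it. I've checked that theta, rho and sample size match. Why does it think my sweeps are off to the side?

Most likely your sweeps haven't finished. Keeping runs where the mutation wasn't lost includes those where it is still segregating, whereas discoal sweeps are normally conditioned on fixation. A partial sweep leaves one common haplotype alongside ancestral diversity, much like the flank of a completed sweep, so linked can be the closest label available even when it is perfectly centred. Not every classifier behaves this way, so check yours.

For scale, with 10,000 diploids, additive selection and s = 0.05 in SLiM, fixation takes roughly 550 to 600 generations. The quickest test is to plot each existing run's call against the mutation's final frequency, which separates these causes:

1. If hard calls cluster at or near fixation, it's incomplete sweeps. Run until fixation, restarting from a saved state with a new seed after each loss, then sample after a delay drawn from the training range. Remember that discoal measures time in units of 4N generations.
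2. If fixed sweeps also fail, check their strength, which matching theta and rho doesn't cover. Compare 2Ns with the training range for alpha, allowing for SLiM's heterozygote advantage being hs. Anything fixing within 300 generations may be strong enough to flatten the whole region and obscure its centre. Reduce s, or retrain with wider regions.
3. If the calls consistently favour one side, check the coordinates. Average diversity across fixed runs should dip in the central subwindow. If it dips elsewhere, look at the position scaling and the region length passed to the feature script.

When logging frequencies, set convertToSubstitution to F for the beneficial mutation type. Otherwise SLiM removes it from the mutation list on fixation, and your check may discard completed sweeps as lost.

If it's still unclear, compare neutral runs from both simulators. A mismatch there points to the export or to inadequate burn-in, which needs about 10N generations or recapitation.

If you actually want to detect sweeps 300 generations in, keep this benchmark and retrain with four more classes: partial hard, partial soft and a linked class for each. Start with about 2,000 simulations per class and final frequencies from 0.20 to 0.99. Add iHS or nSL as features, since alone they may locate the target poorly. Compare both models on held-out runs by sweep type and position, expecting some remaining confusion with neighbouring windows.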